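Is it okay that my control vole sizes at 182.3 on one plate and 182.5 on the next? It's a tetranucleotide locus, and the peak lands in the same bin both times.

Yes, that's fine. A 0.2 bp difference between plates is normal for capillary sizing, and comes from small changes in temperature, polymer and buffer. Your alleles are 4 bp apart and the control lands in the same bin, so score both plates as they are.

Keep running that vole on every plate and note its size. I'd only look further if it moved more than about 0.5 bp or crept steadily towards a bin edge, in which case check the size standard peak calls first, then the age of the polymer and buffer.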